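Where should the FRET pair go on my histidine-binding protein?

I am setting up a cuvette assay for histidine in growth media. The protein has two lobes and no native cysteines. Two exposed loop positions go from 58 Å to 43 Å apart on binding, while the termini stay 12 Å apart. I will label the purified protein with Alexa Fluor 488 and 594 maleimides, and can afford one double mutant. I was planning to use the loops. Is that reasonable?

Yes, use the loops. Ranking sites by movement becomes unreliable when you insert two whole fluorescent proteins. Their bulk can disrupt folding or closure, and tight tethering can let them report rotation at ends that barely move. Your labels are small dyes on flexible linkers. They add little bulk and usually rotate freely enough to average out orientation, so distance is the right guide.

1. Estimate the response with E = 1/[1 + (r/R0)^6]. Taking R0 as roughly 55 Å, your distances predict a rise from about 0.4 to 0.8, although the linkers will blur this. At the termini, transfer would be nearly complete in both states.
2. Check that both positions face solvent in both structures and avoid the pocket and hinge, then mutate them to cysteine.
3. Purify the protein and remove any bound histidine, which would leave it already closed.
4. Reduce the cysteines, remove the reductant and label near pH 7 with both dyes. Make donor-only and acceptor-only samples as well.
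5. Remove free dye and measure labelling by absorbance. Random labelling gives some molecules two identical dyes, which reduces the apparent response.
6. Excite the donor and record spectra across a histidine titration, correcting for dilution, donor bleed-through and direct acceptor excitation. The donor peak should fall as the acceptor peak rises.
7. Check the anisotropy of the singly coloured samples. Low values support free rotation, while high values suggest that a dye is sticking to the protein.
8. Fit a binding curve, allowing for ligand depletion if the protein concentration approaches the dissociation constant. Test related amino acids, then run standards in your medium and dilute unknowns into the responsive range.

There is no need for terminal fusions or a circular permutant library in this assay.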